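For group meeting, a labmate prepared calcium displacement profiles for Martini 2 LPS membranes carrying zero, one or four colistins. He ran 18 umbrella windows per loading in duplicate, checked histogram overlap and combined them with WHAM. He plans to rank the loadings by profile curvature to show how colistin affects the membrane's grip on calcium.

The ranking could come out backwards. Depleted Martini 2 headgroups can freeze along with their ions and water, and more colistin means less depletion is needed. Duplicates may agree because both froze. He should first map time-averaged calcium, core and headgroup-water densities over every window's final microsecond, and measure phosphate root mean square fluctuations over those frames. Crisp water spots and smaller fluctuations than in an unbiased, colistin-free membrane identify frozen windows. It is prudent to rank only where all loadings remain fluid, and to withhold the ranking if curvature tracks freezing.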